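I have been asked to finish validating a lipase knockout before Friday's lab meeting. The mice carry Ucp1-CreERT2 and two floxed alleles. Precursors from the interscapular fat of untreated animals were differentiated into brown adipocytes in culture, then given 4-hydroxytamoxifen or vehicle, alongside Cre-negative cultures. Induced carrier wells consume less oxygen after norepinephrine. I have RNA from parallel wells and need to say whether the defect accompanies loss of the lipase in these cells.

My first question is whether deletion somewhere else could produce this readout. That is a concern when a whole-animal phenotype is assigned to brown fat. Limited, qualitative evidence indicates that this driver can recombine in a few choroid plexus cells despite normal target mRNA in hypothalamus, striatum and peripheral organs. For a body temperature claim, I would name that site and survey a fluorescent reporter cross before picking PCR samples.

Here, though, both induction and measurement happened in a dish of fat-derived cells. There is no choroid plexus or other organ in the well to influence respiration, so mapping the mouse would not change my interpretation.

Ordinary qPCR will do. I will place a primer in the floxed exon, normalize to stable reference genes and compare induced with vehicle wells, treating each independent preparation as a replicate. The Cre-negative cultures cover effects of the drug itself, and I will check that differentiation was comparable. If the transcript falls and those controls hold, I will report reduced respiration accompanying lipase knockdown in cultured brown adipocytes.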